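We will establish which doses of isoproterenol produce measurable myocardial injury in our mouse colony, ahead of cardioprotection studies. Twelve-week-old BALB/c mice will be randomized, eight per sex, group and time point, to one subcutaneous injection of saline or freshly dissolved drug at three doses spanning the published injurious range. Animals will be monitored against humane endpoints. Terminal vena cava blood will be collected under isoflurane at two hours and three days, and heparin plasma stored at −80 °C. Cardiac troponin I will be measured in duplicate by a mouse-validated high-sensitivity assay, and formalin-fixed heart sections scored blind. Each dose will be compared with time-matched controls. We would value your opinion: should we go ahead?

Timing is the first thing to check, because your two readouts develop at different rates. Troponin I rises within the first few hours of isoproterenol injury and may be near baseline by day three, when necrosis and inflammatory infiltration should be readily visible. Your two collections cover both windows. Two hours may not be the exact peak at every dose, but you need to detect injury rather than measure total troponin release.

Collection could itself affect the marker. Vena cava sampling avoids the direct myocardial damage of cardiac puncture, and controls share the handling and anesthesia. Isoflurane might affect a drug-stressed heart differently from a normal one, and it can be cardioprotective. However, a brief terminal exposure comes after the injury has been initiated and leaves little time to alter circulating troponin. Heparin plasma can read differently from serum, but all groups share that matrix, and a modest proportional bias should not obscure the large rises expected with a mouse-validated assay.

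The strain also deserves thought, since BALB/c mice can develop spontaneous epicardial mineralization and fibrosis, particularly over the right ventricle. Those lesions differ in location and appearance from the fresh, mainly subendocardial left ventricular damage expected from isoproterenol, and your blind-scored controls will establish their background level. Sensitivity may differ by sex or from published colonies, but that is what this study is designed to find out. Fresh solutions limit drug oxidation, and humane monitoring addresses the possibility that the highest dose is poorly tolerated.

I am fairly confident that none of these risks would materially distort which doses you identify as injurious. The controls match the treated animals in the ways that matter, and histology provides evidence independent of the immunoassay. I would go ahead as planned.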